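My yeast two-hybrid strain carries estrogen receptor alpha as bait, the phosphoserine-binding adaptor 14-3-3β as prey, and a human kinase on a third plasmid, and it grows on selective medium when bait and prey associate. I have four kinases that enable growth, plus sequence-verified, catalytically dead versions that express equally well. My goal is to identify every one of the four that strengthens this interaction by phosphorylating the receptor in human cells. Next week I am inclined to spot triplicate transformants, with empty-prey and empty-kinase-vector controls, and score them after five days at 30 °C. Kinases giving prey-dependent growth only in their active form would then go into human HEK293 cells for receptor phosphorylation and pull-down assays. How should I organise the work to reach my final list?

The yeast comparison would decide which kinases ever reach human cells, so I need to know whether it could discard a real one. Poor expression or stray mutations in the dead versions are already excluded. A kinase might stimulate the receptor's own activation domain and switch on the reporter without 14-3-3β, but the empty-prey control would expose that.

The dead proteins themselves are more troubling. Losing catalysis usually leaves docking surfaces intact, so a dead kinase can still bind the receptor. Meanwhile, yeast's own kinases keep working and may phosphorylate it, creating a site for 14-3-3β, which binds many human kinases. It could then hold bait and prey together without transferring any phosphate. Its active counterpart might both form that bridge and phosphorylate the receptor, since docking is how many kinases find their substrates. Over five days, a weaker interaction can also catch up as the faster spots exhaust their nutrients. Both versions would score as growing, and I would reject a kinase that belongs on the list.

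Would growth only with the active form settle anything? That kinase might phosphorylate itself or the adaptor instead of the receptor, so it would still need the human assays. Neither yeast outcome therefore removes the need for them. I cannot say that any of these four does bridge, but I am confident that the plates could not justify excluding one, and filtering so few candidates saves little work.

I would take all four directly into HEK293 cells, comparing active kinase, dead kinase and empty vector for receptor phosphorylation and 14-3-3β pull-down, with receptor input and hormone conditions matched. Wherever phosphorylation rises, I would map the sites and repeat the pull-down with a receptor that cannot be phosphorylated there. The final list should contain every kinase whose active form raises both phosphorylation and binding above its controls, with that extra binding lost on the mutant receptor, whatever its dead version does in yeast.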